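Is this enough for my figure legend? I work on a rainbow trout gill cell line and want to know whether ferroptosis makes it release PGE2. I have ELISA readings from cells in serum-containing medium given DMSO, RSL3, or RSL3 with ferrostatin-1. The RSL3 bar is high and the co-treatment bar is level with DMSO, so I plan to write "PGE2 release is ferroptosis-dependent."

You first need to know what ferrostatin-1 does by itself. It can lower prostaglandin release from healthy cells, so your co-treated wells might match DMSO while sitting well above their proper baseline. This effect is known in mouse fibroblasts, and you will have to measure its size in trout.

Repeat your three groups alongside ferrostatin-1 alone and medium without cells. Match serum and incubation time, and record cell counts and death.

If ferrostatin-1 alone barely changes PGE2, your reading of the rescue stands. Otherwise, compare RSL3/DMSO with co-treatment/ferrostatin-1 alone, using the interaction in a two-way ANOVA on log concentrations. You want the second ratio near one and clearly below the first. Similar ratios leave dependence unresolved. Give concentrations and confidence intervals, and make sure the inhibitor-only wells are quantifiable.

Reserve "release" for PGE2 that exceeds both DMSO and cell-free medium, because dying cells may simply stop consuming oxylipins already present.

For now, write: "PGE2 rose with RSL3 and remained at control levels with co-treatment; suppression of basal production was not excluded."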